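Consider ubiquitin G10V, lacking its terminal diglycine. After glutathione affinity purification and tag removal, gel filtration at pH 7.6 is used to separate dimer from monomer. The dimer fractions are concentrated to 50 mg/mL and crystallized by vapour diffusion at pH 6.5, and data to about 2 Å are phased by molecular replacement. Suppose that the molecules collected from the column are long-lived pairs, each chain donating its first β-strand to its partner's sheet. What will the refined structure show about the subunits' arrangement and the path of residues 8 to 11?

In ordinary ubiquitin, residues 8 to 11 form the tight turn that folds the first β-strand back against the second. Gly10 adopts a positive backbone phi angle, which β-branched valine tolerates poorly. Opening the turn relieves that strain, and the displaced strand can recover its native contacts in another molecule. If the purified pairs exchange their first strands, this segment must be the hinge.

One concern is that crystallization at 50 mg/mL and a lower pH could impose a different pairing. However, the exchanged dimer already exists in solution and is long-lived. Undoing it requires pulling an internal strand out of each sheet, which amounts to substantial unfolding. Moving from pH 7.6 to 6.5 should not cause that in so stable a fold, and high concentration favours the dimer. Lattice contacts could select a particular angle between the lobes, but are very unlikely to change their connectivity.

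A second concern is that molecular replacement with monomeric ubiquitin could carry the closed hairpin into the model, since each lobe closely resembles the search molecule. At about 2 Å, an ordered hinge should reveal that error in difference density. Omitting roughly residues 7 to 12 and rebuilding them should establish the actual path.

The refined structure should show a domain-swapped dimer with two nearly native ubiquitin folds related by an exact or approximate twofold axis. Each fold will contain the first strand, roughly residues 1 to 7, from one chain and the remainder from the other. Residues 8 to 11, including Val10, will run in an extended conformation across to the neighbouring lobe instead of turning back, with the two hinges probably lying antiparallel as a short β-bridge or sheet. If the asymmetric unit holds only one chain, crystal symmetry will generate its partner.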